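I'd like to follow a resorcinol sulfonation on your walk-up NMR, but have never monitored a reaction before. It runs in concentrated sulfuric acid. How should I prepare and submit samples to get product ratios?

Quench small aliquots into D2O and run ordinary proton spectra. Please don't submit the neat mixture, which keeps reacting, has no lock signal and could damage the probe if spilled.

In a hood, add about 20 µL of well stirred mixture to 0.7 mL of ice cold D2O in a vial. Check that everything dissolves, transfer 0.6 mL to an undamaged tube, cap it, wipe it and label it as acidic. Try 5, 15, 30, 60 and 120 minutes, plus resorcinol in similarly acidified D2O.

Tell staff about the acid before your first submission. Select D2O, automatic tuning and 16 scans, with a 30° pulse and a 15 to 20 second relaxation delay for reliable integrals. If tuning or locking fails, dilute twofold.

Integrate the signals from protons meta to the hydroxyls (H-5 in resorcinol). Expect a triplet near 7.1 ppm for resorcinol, a doublet further downfield for the 4-sulfonic acid and a singlet beyond that for the 4,6-disulfonic acid. Each represents one proton, so after phasing and baseline correction, divide each integral by their sum for mole fractions.

Avoid the other ring protons, which exchange with deuterium in acid and read low. Run samples promptly, and refrigerate them if the queue is long. Sulfonation is reversible, and some hydroxyl-rich arenes lose their extra sulfonic groups within hours of workup. Yours may be stable in D2O, but rerun one tube containing the disulfonic acid after three hours at room temperature to check that the ratio holds.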